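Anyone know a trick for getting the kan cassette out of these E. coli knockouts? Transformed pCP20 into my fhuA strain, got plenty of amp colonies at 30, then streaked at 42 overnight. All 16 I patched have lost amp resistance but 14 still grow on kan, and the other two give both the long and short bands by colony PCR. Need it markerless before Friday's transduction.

Your best bet is to restreak the two colonies that gave both bands. The short band shows that FLP worked, and the long one probably comes from leftover unflipped cells or their DNA.

- Streak both for single colonies on plain LB at 37 °C today.
- Patch 10 to 20 colonies onto kan, amp and plain LB, in that order.
- Check those sensitive to both drugs with flanking primers, including the parent and a no-template control. Keep one giving only the short band.

The other 14 probably lost pCP20 before FLP finished, since 42 °C both induces FLP and stops the plasmid replicating. Start a backup today that gives it longer:

- Grow a few original transformants in LB with amp at 30 °C for several hours or overnight, with no kan at any stage.
- Dilute 1:100 into plain LB, grow for 3 to 4 hours at 37 °C, then streak on plain LB at 42 °C.
- Screen 30 to 50 colonies as above. If none have flipped, use a fresh pCP20 prep from cells grown at 30 °C.

To save a day, start overnight cultures from the colonies as you patch them, and use whichever passes on Friday. Losing fhuA won't affect P1 infection.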